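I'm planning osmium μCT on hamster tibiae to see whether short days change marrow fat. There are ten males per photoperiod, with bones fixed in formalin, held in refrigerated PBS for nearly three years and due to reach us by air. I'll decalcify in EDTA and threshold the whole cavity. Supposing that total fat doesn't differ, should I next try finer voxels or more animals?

Both options assume that what was inside those bones at dissection is still inside after years in liquid and a flight. An assay of contents can't distinguish a specimen that held little from one that has spilled, and spillage can flatten a real difference between groups.

Here, a break in the cortex would let marrow out and leave a convincingly lean bone. That happens in some mouse tibiae with a similar history. The proximal shaft ruptures, and proximal and total fat fall enough to make a strong effect non-significant, while distal fat stays the same. Whether storage or flying is responsible is unsettled, and for hamsters I can only suspect it. Still, you could wrongly decide that day length does nothing.

So go back to the scans first, including those with excellent distal staining. Hide the group labels, turn off interpolated contours, which can bridge a gap, and adjust the contrast until the decalcified wall shows. Score each bone's cross-sections for a split with missing or escaping marrow. Narrow vascular canals and sparse staining alone don't count.

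Within each photoperiod, compare ruptured and intact bones region by region. The mouse pattern would be lower proximal values with similar distal ones. Then repeat the proximal and total comparisons using intact bones only.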